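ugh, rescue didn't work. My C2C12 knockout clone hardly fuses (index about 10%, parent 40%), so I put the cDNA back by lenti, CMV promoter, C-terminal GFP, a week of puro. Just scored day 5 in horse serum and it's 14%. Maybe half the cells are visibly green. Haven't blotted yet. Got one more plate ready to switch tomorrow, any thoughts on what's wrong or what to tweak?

My first suspicion is that the clone fuses poorly regardless of your gene, which is common in C2C12 subclones. Next is inadequate expression, since only half are visibly green and CMV can fade during differentiation. Third is GFP interfering with the protein. I wouldn't count 14% versus 10% as partial rescue yet.

The quickest check is to rescore your day 5 plate, comparing green and non-green cells. If myotubes are consistently green, expression may be limiting, though fusion itself spreads GFP. Bright cells staying mononuclear point towards the clone, tag or overexpression.

Before switching tomorrow's plate, keep some cells for expansion and a blot, even if replating costs two days. Switch at 90 to 100% confluence into 2% horse serum, changed daily, ideally alongside parent and knockout. Blot days 0 and 3 with an antibody against your protein to check for full-length fusion protein near parental levels. Stain for myogenin and myosin heavy chain to separate failed differentiation from failed fusion.

If expression is low, sort green cells or change to EF1α. If it is good, try untagged cDNA. If the clone still expresses Cas9 and guide, make the cDNA guide-resistant. Meanwhile, test two more knockout clones or a fresh edited pool. If those fuse normally with the protein gone, this clone was misleading you.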